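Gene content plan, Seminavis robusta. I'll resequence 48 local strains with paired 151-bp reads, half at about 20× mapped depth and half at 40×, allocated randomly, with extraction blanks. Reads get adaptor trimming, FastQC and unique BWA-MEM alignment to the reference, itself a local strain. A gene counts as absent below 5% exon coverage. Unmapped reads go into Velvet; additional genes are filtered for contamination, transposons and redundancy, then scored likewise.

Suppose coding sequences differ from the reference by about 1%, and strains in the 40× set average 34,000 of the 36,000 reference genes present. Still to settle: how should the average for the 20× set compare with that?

The 20× set should also average about 34,000 reference genes present, with any small difference mainly reflecting which strains landed in each half.

Could halving the depth create enough chance gaps to lose genes? For a false absence, more than 95% of a gene's exon sequence would have to go uncovered. At 20×, a gene with 1.5 kb of exons should receive roughly 200 reads, and a single 151-bp read would clear the 5% threshold. Even if local bias cut its depth tenfold, it would still receive roughly 20 reads, and the chance of getting none would be negligible. Detection is effectively saturated at both depths.

Divergence of 1% gives only one or two mismatches in a typical read, which BWA-MEM handles easily. Unique alignment may miss some nearly identical gene copies, but that depends on the sequence and read length, so it will affect both sets almost equally. Random allocation also means that neither set should be systematically closer to the reference.

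The roughly 2,000 genes scored absent per strain therefore cannot be put down to chance gaps in sequencing, and taking the 20× strains to 40× would recover very few of them. I'll analyse all 48 strains together with the same threshold and no depth correction, expecting about 94% of the reference genes to be present in an average strain from either set.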